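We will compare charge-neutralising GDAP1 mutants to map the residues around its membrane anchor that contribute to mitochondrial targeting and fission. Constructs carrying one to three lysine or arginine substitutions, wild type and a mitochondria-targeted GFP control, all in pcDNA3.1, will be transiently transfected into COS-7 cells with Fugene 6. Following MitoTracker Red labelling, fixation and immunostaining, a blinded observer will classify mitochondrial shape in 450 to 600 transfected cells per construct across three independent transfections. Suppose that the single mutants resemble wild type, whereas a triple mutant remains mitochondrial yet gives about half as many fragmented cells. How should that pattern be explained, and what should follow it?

We will read this pattern as evidence that the basic residues contribute collectively to GDAP1's ability to fragment mitochondria, with no single tested residue being essential. It would also indicate that fragmentation is more sensitive to their loss than mitochondrial targeting is.

A cluster of charges can readily behave this way. Removing one leaves enough to support interactions with acidic lipids or partner proteins, whereas removing three weakens those interactions appreciably. Because the triple mutant still reaches mitochondria, gross mistargeting does not explain its reduced activity. We will express the remaining activity relative to the GFP control, since some cells have fragmented mitochondria without added GDAP1.

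Variation in transfection efficiency is unlikely to produce the difference, because only transfected cells are scored. Chance differences in expression between cells are spread over hundreds of cells per construct, and a halving repeated in three blinded experiments is a substantial effect. Each transfection will count as one replicate.

The next step is to establish how the charges contribute. The corresponding double mutants will show whether activity declines gradually or drops at a threshold. Exchanging lysines and arginines at the same positions will test whether positive charge is sufficient. Finally, comparing fragmentation at matched immunostaining intensity, together with carbonate extraction and protease protection, will show whether the cluster acts through the amount and anchoring of GDAP1 in the outer membrane or through its activity once there.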